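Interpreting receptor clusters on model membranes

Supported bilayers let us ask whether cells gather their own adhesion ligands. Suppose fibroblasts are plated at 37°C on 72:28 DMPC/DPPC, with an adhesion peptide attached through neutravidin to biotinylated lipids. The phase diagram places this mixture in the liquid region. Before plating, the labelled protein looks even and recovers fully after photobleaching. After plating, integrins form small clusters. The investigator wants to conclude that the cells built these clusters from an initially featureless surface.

That conclusion depends on the state of the membrane after protein attachment, which a lipid phase diagram does not describe. Within several degrees of melting, neutravidin binding can apparently induce gel domains below optical resolution. Anchors travel around them, so complete recovery shows only that the fluid is connected. The cells may therefore have landed on an existing pattern.

Begin by preparing the working mixture, neighbouring compositions and a fully fluid reference, such as pure DMPC at 37°C. Keep the support, anchor fraction and temperature the same, and confirm similar protein loading by fluorescence.

Next comes the most important measurement. Image the bare bilayer by atomic force microscopy at 37°C, in fields about 3 µm wide. Add neutravidin to the liquid cell at the loading used for cells, incubate for about an hour, and image again. A smooth bare bilayer alone settles nothing.

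Then photobleach the labelled protein on every composition. The intensities give the mobile fraction, R = (final − postbleach)/(prebleach − postbleach). For a brief, uniform circular bleach of radius w and recovery half-time t, the diffusion coefficient is D = 0.224w²/t.

Plot both against composition and find where D levels off. Plateau D with R near one is consistent with one fluid phase. Reproducibly lower D, even by only a tenth or two, with R near one suggests obstacles in connected fluid. When both fall, the fluid is becoming disconnected.

Finally, check that any patches are not merely protein clusters by imaging the coated reference and testing whether warming removes them reversibly. The evidence covers one lipid pair and one linker, and gel identity is inferred, so boundaries must be measured locally.

Before crediting the cells with all the organization, repeat the plating on a composition well inside the plateau. Fluorescence alone supports only mobile ligands in connected fluid that may contain gel nanodomains.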